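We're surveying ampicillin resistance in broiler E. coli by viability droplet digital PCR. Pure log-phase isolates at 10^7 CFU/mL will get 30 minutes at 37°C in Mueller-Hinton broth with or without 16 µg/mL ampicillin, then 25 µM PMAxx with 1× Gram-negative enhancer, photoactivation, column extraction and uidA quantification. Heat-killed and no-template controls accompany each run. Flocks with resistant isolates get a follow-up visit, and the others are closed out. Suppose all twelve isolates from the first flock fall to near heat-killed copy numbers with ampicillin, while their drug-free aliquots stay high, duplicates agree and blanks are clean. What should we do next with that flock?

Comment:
We want to know whether these isolates can grow in ampicillin, but we're counting uidA copies that escaped PMAxx. To connect the two, the drug has to damage the wall, that damage has to admit dye, and this has to happen only in susceptible cells. The counting itself looks sound. Each isolate is compared with itself, so uidA variation cancels, and overloaded droplets would tend to understate a fall. High drug-free counts also show that the enhancer and lamp aren't ruining healthy cells.

The speed and completeness are harder to accept. Ampicillin opens cells through continued growth and wall failure, and 16 µg/mL is only a few times a typical susceptible MIC. After thirty minutes we'd expect many susceptible cells to be elongating or bulging but still excluding dye. Even a tenth remaining intact would leave a tenth of the signal, usually well above a good heat-killed control. Our likeliest error should have been false resistance, yet all twelve have dropped almost to the floor. Resistance is also common in broilers, although twelve isolates from one flock could be a single susceptible clone.

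So could something else be opening the treated cells? The enhancer helps dye cross the Gram-negative envelope, and it might turn mild, recoverable wall stress into a full dead signal. A strong beta-lactamase should protect against that, which favours true susceptibility, but we haven't shown that any resistant strain keeps its signal here. A wrongly prepared ampicillin stock could likewise affect only the treated tubes. Agreeing duplicates, clean blanks and heat-killed cells would reveal neither fault.

The isolates may really be susceptible, but we're fairly confident this run can't establish it, and closing the flock would bury any mistake. We'll keep it open and run overnight broth MICs on the same twelve, using fresh ampicillin and known resistant and susceptible strains. Any resistant isolate triggers the visit, and if all twelve test susceptible, we close the flock out.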